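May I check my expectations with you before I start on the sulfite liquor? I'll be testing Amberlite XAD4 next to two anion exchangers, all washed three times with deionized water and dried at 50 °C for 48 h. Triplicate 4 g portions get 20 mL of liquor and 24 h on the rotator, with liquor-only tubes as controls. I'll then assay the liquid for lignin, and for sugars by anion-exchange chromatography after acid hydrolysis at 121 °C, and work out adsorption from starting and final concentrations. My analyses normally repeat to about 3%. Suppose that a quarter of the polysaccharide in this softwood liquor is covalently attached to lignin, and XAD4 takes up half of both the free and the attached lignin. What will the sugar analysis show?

Let's follow a polysaccharide chain through the tube. If it is free, it is very hydrophilic and has little reason to stick to polystyrene, so it stays dissolved. If it is tied to lignin, it goes wherever that lignin goes, and half the time it spends the rest of the 24 hours on a bead. It then never reaches our hydrolysis vial. Half of a quarter gives us a 12.5% loss of polysaccharide.

Could a difference that small be analytical noise? With 3% on each measurement, a single difference is uncertain by roughly 4%, and a difference of triplicate means by roughly 2.5%. Our signal is about five times that. Chains from the treated and control tubes also meet the same acid and heat, so proportional hydrolysis losses should largely cancel if we run them together.

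Our chain also sees dry beads taking up liquid, which doesn't happen in the controls. If water enters and the chain stays outside, its concentration rises. To erase the signal, the beads would have to take up 2.5 mL of polysaccharide-free water, about 0.6 mL per gram. That is a real concern for swelling anion exchangers. XAD4, however, is rigid and hydrophobic, and pores that admit lignin-bound chains should admit many free chains too. We would expect it to trim the apparent loss by a few points, as a rough estimate.

Finally, after hydrolysis our chain is indistinguishable from sugar that was always monomeric. Sulfite liquor can contain plenty of that, so we should subtract the monomers measured in an unhydrolysed aliquot.

We should see polysaccharide-derived sugars, chiefly mannose with glucose and galactose, fall by roughly 10–12% with XAD4, alongside about half the lignin. That is a real, measurable uptake of sugar carried by lignin. The percentage fall in total sugar will be smaller in proportion to the free monomer present.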